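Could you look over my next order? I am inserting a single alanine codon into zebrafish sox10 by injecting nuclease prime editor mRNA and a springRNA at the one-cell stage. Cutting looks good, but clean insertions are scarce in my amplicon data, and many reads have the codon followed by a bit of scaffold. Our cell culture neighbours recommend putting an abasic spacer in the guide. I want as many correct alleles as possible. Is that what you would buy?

I would buy a pegRNA with a short homology arm, which should give several times more exact insertions. Your springRNA leaves the second junction to error-prone end joining, whereas an arm probably aligns it by annealing. The spacer would reduce scaffold copying, but in embryos you should expect about the same number of correct alleles.

1. Follow the scaffold with about 13 nt of homology template, the reverse complement of your codon, and a 10–13 nt primer-binding site. The homology template and binding site are reverse complements of the PAM-containing strand just downstream and upstream of the cut, respectively.
2. Order it as an end-protected synthetic RNA. Keep using editor mRNA, and incubate the embryos at 32°C.
3. Inject your current guide in parallel and sequence about ten embryos separately for each, since the evidence covers few loci.
4. Pick the guide with more exact reads out of all reads. Dividing by edited reads alone can reward a guide merely for making fewer faulty products.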